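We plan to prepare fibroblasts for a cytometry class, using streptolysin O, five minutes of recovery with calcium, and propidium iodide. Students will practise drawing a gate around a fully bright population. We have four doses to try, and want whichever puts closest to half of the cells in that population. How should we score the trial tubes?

Any boundary built for strong responses leaves weak ones uncounted, as when a 50% inhibition requirement misses an HIV antibody's real but partial activity. In repair experiments, slightly leaky cells can likewise fall below the valley between peaks and conceal a defect. Laboratories' results are mixed, so anyone measuring repair should check for them.

That error matters only when weak positives belong in the answer. Our tubes may well contain slightly leaky cells, but the class needs fully bright ones, and their number is the same whether the rest are sealed or seeping.

Place the gate in the valley just below the bright peak, apply it to all four tubes, and choose the dose closest to 50%.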